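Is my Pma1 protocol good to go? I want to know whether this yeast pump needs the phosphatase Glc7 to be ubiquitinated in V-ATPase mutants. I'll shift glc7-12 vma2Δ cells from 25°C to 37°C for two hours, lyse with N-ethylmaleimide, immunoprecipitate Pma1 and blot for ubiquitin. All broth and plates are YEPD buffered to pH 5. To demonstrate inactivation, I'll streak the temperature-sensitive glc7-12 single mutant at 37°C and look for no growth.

Best answer: Most readers will worry about losing ubiquitin in the lysate, but your N-ethylmaleimide is there to inhibit the enzymes responsible.

The weaker link is using growth arrest to certify that a protein is off, in a medium other than the one where arrest was established. Culture conditions can change whether a conditional mutant divides, and dividing doesn't require every activity of the protein to be intact.

Your streak is that certificate, and your medium is tailored to vma2Δ. Colonies would persuade you that Glc7 was still fully working, and you could abandon an informative blot.

Expect those colonies. The glc7-12 single mutant is suppressed on pH 5 YEPD and grows at 37°C, whereas the double grows very poorly. No one knows the mechanism. Your two-hour shift in this medium is nevertheless enough to make Pma1 ubiquitination undetectable in the double, so keep it and change the controls.

Replace the streak with spots of glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. The unbuffered 37°C plate is where the mutant should fail. Include both singles and the double on the buffered plates to see the combined defect. For the blot, shift vma2Δ alone in parallel, so that heat itself can't explain the difference. If you also follow Pma1 at the cell surface, check FM 4-64 uptake to exclude a general endocytosis block.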